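Dear Mei,

Is everything found inside an aggregate bound to it? When peptides clump in excess lanthanide salt, element-sensitive X-ray scattering reports all the metal present. Some is probably just accumulated salt, so assigning it all to binding sites inflates the ions per peptide. Detecting a substance does not establish its role.

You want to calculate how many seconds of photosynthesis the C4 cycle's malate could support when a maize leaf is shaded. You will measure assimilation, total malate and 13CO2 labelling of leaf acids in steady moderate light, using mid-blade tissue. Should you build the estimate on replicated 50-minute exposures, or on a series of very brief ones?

The first design infers a role from the mere presence of a marker, and so sweeps in whatever acquires that marker by other routes. Your equivalent of the salt is non-photosynthetic malate, which probably takes up label over minutes. Including it would credit the cycle with more seconds of reserve than it holds. The chemists can wash their aggregates, but your pools mix on extraction, so you must distinguish them by timing.

Choose the brief series, with replicates at 0, 5, 10 and 20 s. Use aspartate to track the cycle, confirming that its unlabelled share drops below roughly 10–20% within two minutes. Regress percent unlabelled malate on percent unlabelled aspartate across the individual 0–20 s samples. Take 100 minus the intercept as the active percentage, apply it to total malate, and divide by assimilation. Reports from different laboratories are mixed, so include a few 50-minute leaves as an upper bound, and find out whether the gap matters in your plants.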